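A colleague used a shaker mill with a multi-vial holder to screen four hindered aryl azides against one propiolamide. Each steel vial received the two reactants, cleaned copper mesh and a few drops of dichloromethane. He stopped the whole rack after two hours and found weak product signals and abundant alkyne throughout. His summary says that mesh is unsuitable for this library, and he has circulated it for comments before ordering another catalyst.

The conclusion is premature, because every vial shared two handicaps: no sodium ascorbate and too little time. Metallic copper looks as though it needs no reductant, but ascorbate can raise a hindered pair's early yield about threefold, and product can keep accumulating for 6–8 h.

He should repeat the rack with paired vials, giving one of each pair 1.0 equiv sodium ascorbate. Each azide needs a thermal and impact assessment and must contain no sodium azide, which makes explosive products with copper or dichloromethane. Each vial takes 0.025 mmol alkyne, 1.5 equiv azide, mesh weighing eight times as much as the alkyne, and 0.23 µL dichloromethane per milligram of solids, counting the mesh. He should shake at 30 Hz if the holder permits and assay by NMR with an internal standard at 3, 6 and 8 h, going longer if conversion is rising. Etched mesh is a qualitative sign of activation.

Experience with this approach is narrow, so those pairs should decide the matter. Any replacement catalyst should be compared at equal times.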